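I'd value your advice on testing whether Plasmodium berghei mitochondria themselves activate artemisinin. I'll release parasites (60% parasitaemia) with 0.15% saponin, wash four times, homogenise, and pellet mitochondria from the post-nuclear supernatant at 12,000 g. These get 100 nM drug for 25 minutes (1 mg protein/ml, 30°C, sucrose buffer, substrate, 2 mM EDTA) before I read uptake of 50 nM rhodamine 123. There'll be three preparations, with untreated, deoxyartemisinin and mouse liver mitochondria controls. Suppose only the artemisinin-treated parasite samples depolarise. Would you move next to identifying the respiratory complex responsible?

Differential centrifugation was developed on tissues such as liver, where mitochondria are abundant and dominate the 12,000 g pellet. Attributing an activity of that pellet to mitochondria assumes that whatever sediments alongside them is irrelevant. Blood-stage Plasmodium has little mitochondrial material and abundant digestive vacuole material, including haemozoin and associated haem. Reduced haem is an efficient activator of artemisinin.

Saponin and washing remove most host haemoglobin, but leave the pigment inside the parasites until homogenisation. The nuclear spin will remove some, while small crystals and vacuole fragments will pellet with the mitochondria. EDTA binds loose iron but does not extract it from haem. Although crystalline haem is mostly inaccessible, little is needed: 100 nM drug at 1 mg protein/ml is only 0.1 nmol per mg. Surface and loosely bound haem could readily exceed that, and respiring membranes or residual thiols could reduce it. Activated drug could then damage adjacent mitochondria.

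The controls do not separate these explanations. Deoxyartemisinin lacks the peroxide and would be inactive by either route. Liver mitochondria lack the pigment, so they would be spared by either route too. The predicted pattern would show peroxide-dependent depolarisation in the parasite fraction, leaving the activator unidentified.

Identifying a respiratory complex would therefore be premature, especially as inhibitors could alter haem reduction as well as membrane potential. The next experiment should add the parasite pigment fraction to liver mitochondria at matched haem content, with and without artemisinin. Drug-dependent depolarisation would show that contamination is sufficient. In parallel, parasite mitochondria should be depleted of pigment magnetically or on a density gradient, with residual haem and respiratory competence measured. Work on the complexes becomes justified if sensitivity persists as haem falls and the added pigment fails to sensitise liver mitochondria.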